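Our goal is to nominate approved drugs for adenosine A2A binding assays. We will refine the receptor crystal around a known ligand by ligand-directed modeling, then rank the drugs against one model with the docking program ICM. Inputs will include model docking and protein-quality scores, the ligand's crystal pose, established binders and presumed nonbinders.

Nominations depend on the pocket chosen. Among refined A2A models in ICM, some faithful poses screen below the crystal and some divergent poses above it.

We will therefore group the 25 best-scoring models by shared residue contacts and screen each group's best beside the crystal, which outperforms selection by score alone.

Half the reference compounds will pick one finalist from three faithful models and another from three divergent representatives. The unused half, resampled to estimate noise, will compare both with the crystal. We will nominate from the crystal if it leads, from the divergent finalist if it leads beyond noise, and otherwise from the faithful finalist.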